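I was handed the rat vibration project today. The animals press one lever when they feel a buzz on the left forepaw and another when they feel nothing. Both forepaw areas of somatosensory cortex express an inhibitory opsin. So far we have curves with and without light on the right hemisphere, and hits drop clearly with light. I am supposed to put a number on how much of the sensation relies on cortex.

Fewer hits could mean weaker sensation, but shutting down only the right hemisphere might simply tip the rats toward "no". I can't treat the left as neutral, since silencing it might tip them toward "yes".

So I need right, left and simultaneous bilateral silencing, equally strong per site, each compared with laser-off and including no-buzz trials. If opposite false-alarm shifts cancel bilaterally, the remaining loss of psychometric slope is my number, possibly a small one. This reasoning comes from mouse whiskers, and reports across labs conflict, so I must test cancellation in our rats.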